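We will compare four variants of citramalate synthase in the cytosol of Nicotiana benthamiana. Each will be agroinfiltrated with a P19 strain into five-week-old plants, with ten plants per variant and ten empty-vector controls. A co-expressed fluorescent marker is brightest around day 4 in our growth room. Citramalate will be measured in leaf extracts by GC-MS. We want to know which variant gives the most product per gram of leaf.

We will infiltrate once and harvest on day 5.

A longer schedule is needed when the product is poly-3-hydroxybutyrate (PHB) made in the cytosol. That polymer builds up so slowly that it can be undetectable while reporters are brightest, which calls for a second infiltration on day 5 and a harvest on day 13. Our product, however, is citramalate, a soluble acid made in one enzymatic step, and it can be measured by day 5. The usual harvest near peak expression therefore suits this comparison.

All strains will be adjusted to an OD600 of 0.5, and each synthase strain will be mixed equally with P19. We will mark the infiltrated areas, then weigh and freeze tissue from them at harvest. Peak areas will be divided by those of an internal standard, calibrated against pure citramalate and expressed per gram of fresh weight.

After confirming that the reference variant exceeds the controls and the quantification limit, we will compare variants by analysis of variance, treating each plant as one replicate.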